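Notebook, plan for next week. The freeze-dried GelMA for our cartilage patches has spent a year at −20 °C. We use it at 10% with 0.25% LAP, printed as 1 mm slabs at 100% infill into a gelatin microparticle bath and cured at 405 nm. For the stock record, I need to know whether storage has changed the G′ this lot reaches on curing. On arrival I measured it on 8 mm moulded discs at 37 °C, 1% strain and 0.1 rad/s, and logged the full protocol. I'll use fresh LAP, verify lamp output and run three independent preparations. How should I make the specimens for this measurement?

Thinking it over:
The only earlier value I have comes from moulded discs, so whatever I make must let me attribute a difference to the year in the freezer. Printing is tempting because it is how we use the material. But a printed slab could read softer through imperfect filament fusion, dilution by the bath or trapped gelatin melting out at 37 °C, even at 100% infill. Any of those would look like degraded GelMA, and I have no printed measurement from arrival to separate them. Patch performance is a different question from the one the stock record asks.

Could moulding hide a change that matters here? Loss of reactive methacryloyl groups or substantial chain cleavage should alter the cured network in a disc too. At 37 °C, the physical gelatin helices have largely melted, so they shouldn't prop up a weakened covalent network. Subtle chemical changes might leave the modulus untouched, but the cured modulus is precisely what I want to record.

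Curing conditions could also imitate ageing. Tired initiator and a dimmer lamp are already covered by fresh LAP and the output check. The temperature of the solution before exposure matters as well, because GelMA that has begun to gel physically cures to a different stiffness. That belongs to the protocol I logged, along with disc thickness and any soaking, so following it deals with the issue.

I also wonder about 0.1 rad/s, where each cycle takes about a minute and a small disc has time to lose water. A cured 10% gel should give ample torque, though, and a short measurement under the original conditions keeps any drying comparable. Changing frequency now would only introduce another difference.

I'll cast 8 mm moulded discs exactly as I did on arrival, from the three independent preparations, and measure them at the same settings. I'm confident this is the right comparison, and I'll judge any shift against the scatter between preparations. The plan needs nothing added.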